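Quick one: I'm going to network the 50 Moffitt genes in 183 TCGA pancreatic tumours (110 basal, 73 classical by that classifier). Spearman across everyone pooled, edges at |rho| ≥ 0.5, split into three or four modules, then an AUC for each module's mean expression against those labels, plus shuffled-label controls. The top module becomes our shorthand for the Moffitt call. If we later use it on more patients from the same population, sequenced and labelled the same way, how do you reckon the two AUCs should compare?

My first thought is that the labels come from these same 50 genes, so a high AUC is largely built in. Pooling the tumours lets the basal and classical contrast drive the correlations, and the modules should recover those programmes. That would be circular as evidence of new biology, but you only want a shorthand for the call. The new labels will depend on the genes in the same way, so that advantage carries over. Shuffled labels should give about 0.5, which says little about transfer.

What doesn't carry over is the benefit of choosing the winner on the patients used to score it. I'd expect that to be small, because the modules are built without the labels, the means have no fitted weights, and there are only three or four candidates. With 110 and 73 tumours and an AUC around 0.9, the standard error is roughly 0.02, and the selection optimism is probably no more than 0.01 or 0.02.

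I also wonder about absolute correlations joining basal genes to anticorrelated classical genes, which would partly cancel in a plain mean. That is worth checking before fixing the score, but it would weaken both AUCs alike. To open a real gap, I'd need something to differ between cohorts, such as tumour purity or processing, and the same population, sequencing and labelling give me no reason to expect that.

So I reckon the two AUCs should be about the same and probably both high, with the later one slightly lower on average. Sampling noise of a few hundredths could put it on either side, or further if the new cohort is small. I'd freeze the gene list, score direction and normalisation now, and describe the result as agreement with the Moffitt classifier.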